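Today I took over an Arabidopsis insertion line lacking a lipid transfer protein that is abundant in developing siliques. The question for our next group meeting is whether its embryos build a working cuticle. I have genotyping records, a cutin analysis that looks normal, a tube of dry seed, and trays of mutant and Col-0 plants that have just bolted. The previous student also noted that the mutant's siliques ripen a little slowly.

Most people would start by sowing the dry seed and staining etiolated seedlings. But those could leak even if the embryos had sealed properly, and normal cutin amounts do not establish function either. I need to put dye on the embryos.

Staging is my biggest concern, given the slow ripening. Wild type has a continuous-looking cuticle at heart stage but only starts resisting dye around mid torpedo, so a delayed mutant could look defective. I will mark flowers at opening and stain a Col-0 time course to find when embryos are full-sized, undried, and mostly dye-resistant. Then I will check that the mutants have developed equally far.

Undamaged dissected embryos will go into baskets, spend one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, and get five generous tap-water rinses. I will photograph plenty beside undyed controls, since a real defect might show in only about half, and tally malformed ones separately. If Col-0 turns blue, I must revisit staging and handling. Seedlings can follow as supporting evidence.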